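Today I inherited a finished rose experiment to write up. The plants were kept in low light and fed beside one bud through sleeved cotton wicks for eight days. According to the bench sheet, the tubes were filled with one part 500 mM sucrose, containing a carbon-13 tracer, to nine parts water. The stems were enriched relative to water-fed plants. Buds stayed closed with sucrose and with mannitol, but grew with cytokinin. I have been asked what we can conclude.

A hasty write-up would give the dose as 500 mM and might then dismiss the experiment as a wick failure. That worry belongs to feeding solutions of 300 mM or more, which can crystallize even on protected cotton and should be supplied through a cut leaf rachis. Here, 500 mM was only the stock. After tenfold dilution, the wicks carried 50 mM, well within their working range. The route was appropriate, and I have no reason to repeat the work another way.

I can read the results in the ordinary manner. The enrichment shows that the supplied carbon reached the stem. The cytokinin response shows that the buds were able to grow, and the mannitol group accounts for wounding and osmotic effects.

I will report that wick-fed 50 mM sucrose did not release these buds within eight days at the light level used. I will not extend that to higher doses or brighter conditions. Nor will I claim that the buds imported the sugar, since the isotope measurements came from stems.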